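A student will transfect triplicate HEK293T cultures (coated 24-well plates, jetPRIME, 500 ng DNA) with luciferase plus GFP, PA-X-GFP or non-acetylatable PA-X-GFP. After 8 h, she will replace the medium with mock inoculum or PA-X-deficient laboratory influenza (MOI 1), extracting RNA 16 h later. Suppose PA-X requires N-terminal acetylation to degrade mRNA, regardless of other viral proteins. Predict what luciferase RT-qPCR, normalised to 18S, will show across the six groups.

Under your assumption, only wild-type PA-X-GFP can degrade the reporter. The virus supplies essentially no PA-X, and its other proteins cannot rescue the non-acetylatable version. Changing the medium at 8 h should be harmless, since jetPRIME has largely delivered the DNA by then and mock wells get the same handling.

If the experiment misled her despite steady 18S, I would first suspect the infected baseline. Influenza lacking PA-X can still reduce host transcripts through cap snatching, disruption of polymerase II and, depending on strain, NS1. To hide the construct differences, though, it would have to push luciferase nearly to background. At MOI 1, roughly 63% of cells are initially infected, reporter expression has a head start, and RT-qPCR has a wide range. A lower baseline is plausible, but losing the comparison is unlikely, and the infected GFP group measures that shift.

The step those six groups cannot check is carryover of luciferase plasmid into the RNA, which would amplify like cDNA without disturbing 18S. For illustration, DNA contributing a tenth of the control signal would make a true tenfold drop look about fivefold. Erasing the pattern would require DNA to dominate, which is unlikely after routine DNase treatment and is readily checked by omitting reverse transcriptase.

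She should therefore see the same pattern in both conditions. In mock wells, luciferase mRNA will be high with GFP, markedly lower with wild-type PA-X-GFP, and close to GFP with the non-acetylatable mutant. In infected wells, GFP and the mutant will again be similar, with wild type clearly below both, although all three may be lower than their mock counterparts. Expressing each value relative to GFP under the same infection condition should show that infection does not restore the mutant's activity.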